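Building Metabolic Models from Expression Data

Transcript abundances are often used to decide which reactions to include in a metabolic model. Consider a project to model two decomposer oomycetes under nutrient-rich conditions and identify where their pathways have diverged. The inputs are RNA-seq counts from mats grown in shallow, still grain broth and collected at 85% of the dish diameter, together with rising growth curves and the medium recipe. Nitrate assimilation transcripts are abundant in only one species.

A mat spanning 85% of the diameter covers about 72% of the surface, which is probably too late to represent rich conditions. Half the free amino acids can be consumed by 20% coverage, and growth curves keep climbing after the supply ends. The nitrate signal may thus reflect different responses to depletion, which the models would mistake for differences in well-fed metabolism.

Establish the nutritional stage before fitting anything. Filter any saved broth, precipitate its protein, and measure free amino acids. Divide each result by that for uninoculated broth of the same batch. If little remains, or no broth was kept, grow new cultures. Sample each species between 10% and 80% coverage at a fixed depth, find a size leaving about half or more, and harvest there. Assay every dish, and use only cultures with similar residual concentrations inside a preset window.

Keeping those with 40–70% remaining is sensible, although this range has not been validated. An earlier sample will help show whether the inferred pathways depend on the stage chosen.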